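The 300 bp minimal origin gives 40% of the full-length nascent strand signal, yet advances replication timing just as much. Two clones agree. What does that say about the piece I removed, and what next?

The removed piece is dispensable for the timing advance at this site, and my best bet is that it adds initiation efficiency or extra start sites. Those results are compatible, because nascent strand abundance reflects how often initiation occurs near your amplicon, while timing reflects when the region is copied and can plateau.

Before calling it a booster, check whether the deletion changed the distance between the start site and your amplicon, or removed start sites close to it. Bringing the amplicon closer tends to inflate signal, so that would hide part of a loss rather than explain yours. Using your existing preps, run amplicons on both sides at matched distances from the origin's G4s or other key motifs, even if that takes different primers. Calibrate each pair on genomic DNA and normalise to an endogenous origin. A uniformly lower profile supports weaker local firing, while a shifted or broader one suggests initiation has moved or spread, which could also preserve timing.

If the drop holds, replace the missing piece with neutral DNA of equal length. Recovery would mean spacing matters, whereas continued low signal implicates the sequence, which you can map by adding back halves. Test the piece alone too, in case it initiates independently.

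For timing, compare against the empty site and a minimal origin with its key motifs mutated, especially if flanking elements could advance timing themselves. If both constructs already replicate very early, use four to six S-phase fractions or a later-replicating site to expose a hidden difference.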